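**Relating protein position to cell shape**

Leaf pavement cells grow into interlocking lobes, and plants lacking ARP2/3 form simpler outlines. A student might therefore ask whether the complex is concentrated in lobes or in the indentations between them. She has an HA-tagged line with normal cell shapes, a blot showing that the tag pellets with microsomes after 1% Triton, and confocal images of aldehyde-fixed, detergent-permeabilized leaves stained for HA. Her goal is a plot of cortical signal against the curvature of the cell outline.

Such a plot describes only the protein left after processing. Aldehydes may anchor ARP2/3 too slowly or incompletely to stop detergent from removing it, and its behavior in microsomes offers no assurance. The remedy is to secure it with MBS, an amine-to-thiol crosslinker, ahead of the aldehydes and again alongside them. Dilute Triton is then tolerated. A gentler detergent such as saponin has not been shown to do the same job.

The working buffer, PEM, contains 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9. MBS is dissolved in dry DMSO and diluted immediately before use, away from Tris, glycine and thiols, which use it up. Processing is at room temperature.

The decisive step is a 20-minute, aldehyde-free bath of 400 µM MBS and 0.05% Triton in PEM. The young leaf pieces then spend one hour in PEM containing 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde. After two 10-minute rinses in PEM with 0.05% Triton, they are blotted, frozen between slides in liquid nitrogen and cracked between chilled blocks. The fragments are gently shaken for an hour in PBS with 0.1% Triton, then rinsed twice for five minutes in PBS with 0.05% Triton and 50 mM glycine. Antibodies to HA and actin are applied in this last buffer overnight at 4°C, followed by washing and fluorescent secondaries.

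Actin helps diagnose blank cells. A cell lacking both labels was probably never opened, while one showing actin alone may have lost the complex. Since support for MBS is limited and qualitative, the student should compare preparations with and without it, and untagged plants, under matching imaging conditions.

She can then plot background-corrected intensity against curvature in accessible cells, summarizing by plant. The procedure is unreliable in densely cytoplasmic cells, so the analysis should not be extended to young trichomes.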